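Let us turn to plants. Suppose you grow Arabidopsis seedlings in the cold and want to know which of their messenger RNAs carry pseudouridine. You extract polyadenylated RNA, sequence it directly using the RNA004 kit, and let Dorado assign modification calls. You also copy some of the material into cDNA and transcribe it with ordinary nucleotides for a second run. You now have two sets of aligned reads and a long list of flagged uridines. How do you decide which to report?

Older papers would send you looking for C where the genome predicts U. That worked with RNA002, but the current chemistry often gets the letter right even when every molecule is modified. Insist on just 10% mismatch and you can lose a perfect site. Count those Cs as modified and you may be measuring genetic variation or bad alignment.

So write down this quantity: modified reads divided by valid reads, minus background. Valid reads match the reference and are classed as canonical or modified. Background is the false-call rate in your identically processed second run, for the same nine bases centred on that uridine.

Exclude variants, demand 20 valid reads, and rank everything scoring at least 20%. Treat shallow coverage, low-complexity sequence and another candidate modification within five bases as grounds for doubt. High confidence takes independent evidence, such as chemical mapping of matching seedlings.

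Laboratories do not all see the same behaviour, so check that it holds for your plant transcripts by running important contexts as modified and unmodified oligonucleotides.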